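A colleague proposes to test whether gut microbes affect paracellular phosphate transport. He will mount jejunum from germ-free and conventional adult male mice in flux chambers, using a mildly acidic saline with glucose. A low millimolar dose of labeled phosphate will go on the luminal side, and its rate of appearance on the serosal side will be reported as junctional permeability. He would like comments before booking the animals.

Label in the serosal bath is the sum of everything that crosses, whether between cells or through them. Diffusion grows with concentration, whereas a carrier saturates and then keeps delivering at its maximum rate. In adult male mouse jejunum at pH 6 with sodium and glucose, a 2 mM gradient gives more flux in the absorptive direction than in reverse. The difference is likely carrier-mediated. His design would therefore overestimate junctional permeability, and a contrast between the groups could not be assigned to the junctions.

The main change is to use about 70 mM, at which flux is far greater and comparable in the two directions. The steps are as follows.

1. Prepare Ringer at pH 6.0 with 145 mM NaCl, 3.6 mM KCl, 3.6 mM NaHCO₃, 5 mM glucose, 1 mM MgCl₂ and 1.3 mM calcium gluconate.
2. Mount the tissue, oxygenate it at 37 °C, and let it settle for 30 minutes.
3. Add 70 mM NaH₂PO₄ with ³²P to the donor bath, and sample the receiver at 0, 60, 90 and 120 minutes.
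4. Convert counts to moles using donor specific activity. Divide the steady transfer rate by area and donor concentration to get permeability.

To keep a low-dose arm, he needs matched tissues from both groups clamped to 0 mV, with the gradient and tracer reversed in half. Matching fluxes can be called mostly passive. Greater absorption calls for a repeat without sodium or with a NaPi-IIb inhibitor. If that evens out the directions, the blocked or reverse flux goes into the calculation. If not, that arm reports total permeability.

Since 70 mM is above the usual luminal range of roughly 6–35 mM, he should make no claim about the passive fraction in living mice. He should book the animals and make 70 mM his primary comparison.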